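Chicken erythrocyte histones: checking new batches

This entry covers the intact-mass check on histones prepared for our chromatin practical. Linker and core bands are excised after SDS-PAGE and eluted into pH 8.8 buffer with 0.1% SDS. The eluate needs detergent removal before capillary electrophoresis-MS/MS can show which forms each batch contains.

1. Mix in 33 µL of 100% (w/v) trichloroacetic acid per 100 µL. This retains H1, whereas even brief, chilled acetone precipitation risks H1 loss and misleading +98 Da peaks.
2. Ice for 30 minutes, then collect the protein at 10,000 × g for 10 minutes at 4 °C.
3. Rinse twice with cold acetone, which should be safer once the pellet is acidic.
4. Dry fully before redissolving, because base probably makes leftover acetone reactive.
5. Check a processed standard for H1 and added peaks, since validation is limited.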